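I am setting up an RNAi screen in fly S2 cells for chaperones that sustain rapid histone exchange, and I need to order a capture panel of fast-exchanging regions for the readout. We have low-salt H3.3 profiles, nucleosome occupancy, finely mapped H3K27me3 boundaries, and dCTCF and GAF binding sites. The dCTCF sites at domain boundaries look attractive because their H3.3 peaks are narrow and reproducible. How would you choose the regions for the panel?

The natural first move is to rank regions by H3.3 and order the top ones, but that could fill your panel with slow sites. At boundary dCTCF sites, H3.3 is high while turnover measured by new-histone labeling is below that of adjacent chromatin. Reproducible peaks do not rule this out. At GAF sites, both measures are elevated.

Before ordering, get CATCH-IT labeling data for S2 cells. Align the boundaries with their active sides matching, and divide them by the proteins bound within 1 kb. Make separate classes for GAF sites and for dCTCF away from boundaries. For each class, plot labeling, H3.3 and occupancy together. Accept a class only if labeling at the H3.3 peak exceeds the flanks once occupancy is considered, using GAF as the positive control.

If you must order now, choose GAF sites, and include boundary dCTCF only as a separate, probably slower, comparison set. The evidence is limited to averages in one cell line, so include many regions per class and score them together.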